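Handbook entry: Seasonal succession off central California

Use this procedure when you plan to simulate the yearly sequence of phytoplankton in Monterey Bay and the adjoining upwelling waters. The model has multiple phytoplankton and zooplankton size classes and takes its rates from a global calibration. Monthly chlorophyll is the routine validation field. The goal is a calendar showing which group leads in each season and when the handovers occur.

Plausible chlorophyll can hide the wrong community. In one California Current model, diatoms stay scarcest whenever grazers share a low-prey refuge.

1. Check each group's coastal biomass against observations, because the calendar depends on it.
2. If diatoms fall short, rerun with feeding thresholds T = 0.012·V^0.27 mmol C/m³ (V is grazer volume in µm³), counting only food above T. This gives that model a diatom-dominated coast, which raising a common threshold does not.
3. Inspect zooplankton, because few large ones will remain. If that is tolerable, diatoms recover and chlorophyll holds up, build the calendar from the rerun.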